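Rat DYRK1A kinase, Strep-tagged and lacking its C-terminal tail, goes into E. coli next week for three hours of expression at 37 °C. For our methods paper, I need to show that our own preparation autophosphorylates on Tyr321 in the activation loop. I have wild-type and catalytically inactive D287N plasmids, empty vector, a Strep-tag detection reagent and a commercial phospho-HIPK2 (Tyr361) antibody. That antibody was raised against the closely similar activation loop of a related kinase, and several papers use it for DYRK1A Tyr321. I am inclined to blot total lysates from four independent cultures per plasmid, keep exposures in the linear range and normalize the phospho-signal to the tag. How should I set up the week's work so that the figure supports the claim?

The claim has two parts: the kinase phosphorylates itself, and the phosphate sits on Tyr321. Could the host supply that phosphate? E. coli has its own tyrosine kinases, but they are unlikely to recognize this activation loop, and D287N would expose any such activity. Empty vector covers background bands in total lysate. Expression at 37 °C may leave some protein aggregated and unphosphorylated, lowering the phospho-to-tag ratio, but that matters little when the claim concerns occurrence rather than occupancy.

The site assignment is harder. An antibody against the HIPK2 loop can plausibly bind phosphorylated Tyr321, but I need it to bind nothing else on this protein. Phosphotyrosine itself supplies much of the binding energy, and we are already relying on tolerance for different neighboring residues. Bacterially expressed DYRK1A can autophosphorylate other tyrosines, including Tyr111 in the N-terminal region that this construct retains. With abundant protein on the membrane, even weak recognition could give a convincing band. D287N removes all autophosphorylation at once, so a positive wild type and blank mutant would look identical whichever tyrosine was detected. Replication and linear exposures cannot separate those possibilities.

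Would Y321F settle it? Persistent signal would reveal off-site recognition. Lost signal would be supportive but incomplete, because the substitution also impairs the kinase and could reduce phosphorylation elsewhere. I therefore want direct evidence of position too.

I think Tyr321 is very probably phosphorylated, but there is a real risk that this antibody also reports other sites. I would start making Y321F now and include it in the planned four-culture, tag-normalized comparison. I would also Strep-purify wild-type protein for tandem mass spectrometry, requiring fragments that distinguish Tyr321 from nearby Tyr319. If Y321F retains signal, the site claim should rest on the spectrum, and the blot should be labeled as tyrosine autophosphorylation.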